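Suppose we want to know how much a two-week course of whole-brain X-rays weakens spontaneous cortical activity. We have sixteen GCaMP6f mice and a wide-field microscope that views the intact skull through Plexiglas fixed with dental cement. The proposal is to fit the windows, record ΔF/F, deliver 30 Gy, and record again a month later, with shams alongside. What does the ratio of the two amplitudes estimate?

With window transmission a and background B, measured ΔF/F is aΔF/(aF₀ + B), or the true value multiplied by k = aF₀/(aF₀ + B). The after/before ratio therefore equals the biological ratio times k(after)/k(before).

X-rays can degrade an implanted window, lowering k whenever background is present. Sham windows escape exposure, so dividing by shams leaves this factor intact.

To remove it, irradiate first and implant afterwards. Replace the baseline with a separate, age-matched unirradiated cohort, implanted and imaged simultaneously.

Evidence for the damage is preliminary, so track raw brightness and vessel sharpness.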